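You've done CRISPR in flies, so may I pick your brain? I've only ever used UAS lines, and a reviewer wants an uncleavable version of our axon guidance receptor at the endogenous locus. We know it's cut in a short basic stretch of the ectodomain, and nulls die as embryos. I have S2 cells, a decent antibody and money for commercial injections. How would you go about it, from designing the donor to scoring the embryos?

I'd make a scarless knock-in, after testing the mutation in S2 cells. A basic stretch suggests furin, so first change only the arginine just before the likely cut to glutamine, trying each candidate if unsure. Replacing the whole stretch may disable the receptor. Confirm that cleavage disappears while surface staining and, ideally, ligand binding survive. If substantial cutting persists, cover any overlapping sites, then try a small deletion.

Build a plasmid donor with roughly 1 kb arms and a piggyBac 3xP3-DsRed cassette in a nearby intron. Choose a guide close to the edit, disrupt its PAM silently, and sequence the injection stock first, since polymorphisms can defeat guides. Have about 300 nos-Cas9 embryos injected.

Cross survivors individually, pick fluorescent-eyed progeny and balance immediately. Sequence the site, because the marker can integrate without your mutation. Then excise the cassette with piggyBac transposase, as it can disrupt the gene itself. Keep two independent lines and ideally a wild-type donor control. Allow four to five months.

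Using a GFP or lacZ balancer, compare homozygotes and mutant over null with wild type, null heterozygotes and nulls. Stain stage 16 embryos with BP102 and late 16 to 17 with anti-Fas2, scoring about 20 per genotype blind and treating each embryo as one replicate. Confirm lost cleavage by blot and normal axonal localization by staining. Even with normal staining, null-like embryos could mean either essential cleavage or a damaged receptor, so compare with protease mutants if you can. If homozygotes are fertile, score their offspring too, which removes any maternal wild-type receptor.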